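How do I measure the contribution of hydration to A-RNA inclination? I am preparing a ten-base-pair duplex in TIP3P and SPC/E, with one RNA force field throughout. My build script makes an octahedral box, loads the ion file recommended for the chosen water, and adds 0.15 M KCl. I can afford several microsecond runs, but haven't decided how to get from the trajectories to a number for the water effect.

Best answer: People will ask first about the RNA force field, which generally matters most, but yours is the same throughout. The difficulty is that one setting in your script controls two ingredients. Subtracting the outcomes of such a comparison gives the combined effect of both, whichever one appears in the folder name.

Your water setting also chooses the ions. In a widely used family, K⁺ for SPC/E has a smaller radius parameter and a deeper well than K⁺ for TIP3P, and it contacts the major groove and phosphates more. Simple subtraction would probably overstate hydration's contribution.

In fact, the extra inclination in SPC/E, around a degree, is mainly due to those ion parameters. That has been tested only narrowly, and water does contribute, so measure the shares yourself.

Simulate both waters with both ion sets, matching box size and ion numbers and treating the mismatched pairs as controls only. Average inclination over the central six pairs. Write I(water, ions), with S for SPC/E and T for TIP3P. The average ion effect is [I(S,S) − I(S,T) + I(T,S) − I(T,T)]/2. Subtract that from I(S,S) − I(T,T) to get the water effect you want. If the two swaps disagree beyond replicate noise, report a water–ion interaction.

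Finally, count cations within about 3.5 Å of the nearest RNA atom, since 0.15 M in both boxes need not mean equal binding. Check whether the count and the inclination move together with the ion set.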